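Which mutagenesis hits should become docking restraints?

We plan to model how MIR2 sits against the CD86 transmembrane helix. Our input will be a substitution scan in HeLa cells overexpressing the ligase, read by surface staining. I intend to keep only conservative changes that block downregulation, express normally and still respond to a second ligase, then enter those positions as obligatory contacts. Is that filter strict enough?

Single substitutions can pass all those filters even though CD86 with an all-valine transmembrane segment remains fully susceptible to MIR2. Your restraints would therefore make dispensable side chains obligatory.

Replace the 19 residues between W248 and W268 with valines. Stain this construct, wild type and one resistant mutant, with and without ligase. The replacement tests only positions it changes, so set native valines aside. Provided it stays susceptible in your hands, drop the obligatory restraints at the changed positions and describe those hits as substitutions that impair downregulation.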